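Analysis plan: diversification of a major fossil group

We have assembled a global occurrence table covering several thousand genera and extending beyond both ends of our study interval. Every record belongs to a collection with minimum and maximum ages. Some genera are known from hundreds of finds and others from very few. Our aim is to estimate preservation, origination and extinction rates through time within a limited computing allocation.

Uneven sampling among thousands of genera invites two PyRate options that can fail together: Gamma preservation heterogeneity (-mG) for realism and Gibbs sampling for speed. Combined, they can yield apparently converged replicates with widely different preservation rates. The frequency and direction of this error are unknown, which rules out later correction. We will therefore use Gibbs sampling without -mG.

Ten replicates will each receive one random age per collection. We will choose the preservation model by -PPmodeltest, with any shifts at stage boundaries, and estimate the prior's rate using -pP 1.5 0. Chains will run for 10 million iterations, discarding 10%, and continue until every effective sample size exceeds 200.

Pooling will wait until preservation rates agree across replicates in each bin. If they diverge, independent chains on identical ages will distinguish nonconvergence from dating uncertainty. On a subset, Gibbs and Metropolis-Hastings estimates should follow the one-to-one line.

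For finer diversification rates, mean times from -ginput will enter LiteRate for an initial 200 million iterations, with converged runs pooled after burn-in. We will disclose that lineage differences in preservation are ignored.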